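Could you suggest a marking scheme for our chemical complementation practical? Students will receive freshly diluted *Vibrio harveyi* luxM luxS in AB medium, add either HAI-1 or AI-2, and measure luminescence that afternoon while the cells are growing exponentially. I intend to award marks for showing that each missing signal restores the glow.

The glow comes from two receptors feeding a shared pathway, and their signals need not contribute equally. For at least one such mutant in mid-exponential phase, HAI-1 approximately doubles the light from low AI-2, yet alone gives only about 0.1% of AI-2's output. Your scheme could penalize correct work.

Since outcomes depend on the laboratory, rehearse on the class timetable with four tubes containing solvent, D-HAI-1, AI-2 or both, at 0.25 µM per signal. Compare light per OD600. If HAI-1 shows clearly only in the mixture, give students all four tubes and award marks for recognizing the enhancement.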